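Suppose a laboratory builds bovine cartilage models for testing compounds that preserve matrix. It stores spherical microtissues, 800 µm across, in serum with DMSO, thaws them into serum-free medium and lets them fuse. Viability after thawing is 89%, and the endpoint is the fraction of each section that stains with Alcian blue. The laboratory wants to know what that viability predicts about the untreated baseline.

Assume uniform cell density. Killing a layer of depth t on a sphere of radius R spares a core of radius R − t, so viability is V = (1 − t/R)³. Rearranging gives t = R(1 − ∛V). Here, 89% is compatible with a completely dead rind about 15 µm deep.

Every joint brings two rinds together. Their cells make no matrix, so lasting glycosaminoglycan-poor seams would lower the baseline.

Such rinds can arise when DMSO and protein disappear simultaneously, presumably because the osmotic pressure due to protein collapses. It follows that the two changes should be separated. First hold protein high by washing each 1 mL vial's contents, thawed at 37 °C, in 10 mL of warm DMSO-free medium with 90% serum. Then reduce it through warm 50% and 10% serum, allowing five minutes each, before washing into serum-free medium.

The geometry does not prove the cause, and experimental support is slight. Check the bovine material by confocal live/dead imaging and day-fourteen staining, comparing both thawing routes with matched unfrozen controls.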